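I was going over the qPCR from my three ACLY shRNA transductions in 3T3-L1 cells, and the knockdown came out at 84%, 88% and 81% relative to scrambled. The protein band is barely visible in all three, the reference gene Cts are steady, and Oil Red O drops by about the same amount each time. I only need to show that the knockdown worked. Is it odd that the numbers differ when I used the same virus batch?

No, that is very good agreement, and your knockdown worked. You have 16%, 12% and 19% of the transcript remaining, a spread of only about 0.7 cycles. Small differences in cell density, transduction efficiency and pipetting easily produce that with the same virus batch.

Report it as 84 ± 3.5% knockdown (mean ± SD, three independent transductions), plot the individual points, and show the western with its loading control alongside. If you need a p value, run a paired t test on the ΔCt values rather than the percentages. There is no need to repeat anything.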